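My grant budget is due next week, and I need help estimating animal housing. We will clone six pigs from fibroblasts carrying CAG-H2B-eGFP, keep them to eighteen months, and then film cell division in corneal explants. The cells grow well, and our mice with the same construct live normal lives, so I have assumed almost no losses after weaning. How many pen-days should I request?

Your survival assumption needs a different construct. Whatever mice tolerate, pigs carrying this one can develop disabling axonal degeneration at three to five months, most likely from too much H2B-eGFP. Budget first for making heterozygous fibroblasts with IRES-H2B-eGFP inserted into the ACTB 3′ untranslated region, without an added promoter. Expect about half the fluorescence, enough for filming chromosomes, and a much better prospect of healthy adults. Then request 6 × 548 days, or about 3,300 pen-days if housed singly, plus an allowance for cloning losses. Include regular gait examinations, since the cause remains unconfirmed.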